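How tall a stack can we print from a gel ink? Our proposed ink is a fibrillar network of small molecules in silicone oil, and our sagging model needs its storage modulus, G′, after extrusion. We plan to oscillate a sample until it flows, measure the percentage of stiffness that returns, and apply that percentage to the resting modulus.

The model's input is initial G′ × R/100, where R = 100 × recovered G′ / initial G′. Any error in R therefore carries straight through.

Flow does not fix R. Such gels can give nearly 100 after flowing at 100% strain, but about 10 after sustained 700% strain. Your input could thus be almost ten times too high.

Two strains are consequently needed, with fresh samples and equal timings. Use 100% and one representing the nozzle, for which 700% would be my first stab. Report both recoveries, and run the model with each before choosing a height.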